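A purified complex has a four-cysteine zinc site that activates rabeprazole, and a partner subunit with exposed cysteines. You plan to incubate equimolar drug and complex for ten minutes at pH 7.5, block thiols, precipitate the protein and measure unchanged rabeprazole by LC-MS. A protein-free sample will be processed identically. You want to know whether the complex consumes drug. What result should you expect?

**Model answer.** A movable product is left among possible recipients before measurement, so its eventual location may misrepresent its origin. Similarly, apparently resistant citrus shoots can contain bacterial DNA that probably came from the infected rootstock beneath them.

Rabeprazole's disulfide adduct may well migrate to the partner or be released before the thiols are blocked. That would spoil an attempt to name the reacting subunit. To mislead, however, the movement must change the quantity measured.

Here that quantity is unreacted drug. Activation and conjugation chemically transform rabeprazole, and thiol exchange cannot regenerate the parent sulfoxide. A consumed molecule stays consumed wherever it ends up.

Expect less unchanged rabeprazole with the complex than in the protein-free sample, and run the experiment as written, blocking after the incubation.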